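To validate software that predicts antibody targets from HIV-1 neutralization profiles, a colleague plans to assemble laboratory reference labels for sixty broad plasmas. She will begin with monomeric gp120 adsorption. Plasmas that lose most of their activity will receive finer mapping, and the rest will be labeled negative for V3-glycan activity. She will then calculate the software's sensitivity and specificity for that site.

The negative labels are the weak point. Some broad plasmas rely on the V3-glycan/N332 supersite but lose only a little titer on gp120. If the software correctly identifies one, this plan scores it as a false positive. If the software misses it, the plan rewards the miss.

The error could be large. In some populations it may affect about half of N332-dependent broad plasmas, whereas other laboratories find such samples readily depleted. She should measure it in this collection as part of the following plan.

First, she should lock the predictions and conceal them from whoever does the mapping.

Second, and most important, all sixty plasmas need TZM-bl titrations against single and double N332-supersite glycan knockouts and matched wild types. One usable definition of a positive is an ID50 decrease exceeding 2-fold in more than three backgrounds, preferably drawn from different subtypes. The label should read "N332-glycan dependent," since the assay demonstrates dependence without confirming an epitope.

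Third, she should map the apex, gp120-gp41 interface and membrane-proximal external region concurrently. Plasmas that fit nowhere should stay unmapped.

Fourth, she should audit the adsorption. For a weakly depleted positive, she selects a virus with a knockout effect above 2-fold, then runs gp120-treated and control-bead plasma together on both versions of it. Persistence of that effect above 2-fold shows that adsorption missed N332-dependent activity. Its disappearance, together with a reduced wild-type titer, shows that gp120 captured the activity against that virus and that the residue needs mapping to other sites. The plasma keeps its positive label in either case.

Finally, she can calculate sensitivity as the share of knockout-positive plasmas predicted positive, and specificity as the share of knockout-negative plasmas predicted negative. The validation should proceed once all sixty reference labels rest on the knockout comparison.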